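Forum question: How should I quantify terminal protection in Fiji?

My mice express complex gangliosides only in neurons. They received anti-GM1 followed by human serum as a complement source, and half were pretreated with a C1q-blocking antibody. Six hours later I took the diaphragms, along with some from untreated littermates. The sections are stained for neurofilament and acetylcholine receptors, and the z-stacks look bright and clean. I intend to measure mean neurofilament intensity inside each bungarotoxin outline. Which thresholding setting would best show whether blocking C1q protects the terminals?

Best answer: No threshold will reliably answer that. At this stage of anti-GM1 injury, neurofilament can break apart while staying in place, so a damaged terminal may be as bright as a healthy one. Mean intensity could miss real protection entirely.

Compare a few injured and untreated samples, save reference images and settle your criteria. Then have a colleague code the files, and pick at least 100 endplates per mouse from the bungarotoxin channel alone. Call each terminal normal if its branches are continuous, fragmented if it consists of disconnected pieces or dots, or absent if nothing exceeds background. Step through the stack to verify each gap.

Your main result for each mouse is 100 × normal / (normal + fragmented + absent). **Even very bright fragments count as injury.** Compare groups with mice as replicates, show all three categories and keep intensity secondary.

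The evidence for this pattern is limited, so check that your littermate controls score nearly all normal and that another blinded reader agrees with you.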